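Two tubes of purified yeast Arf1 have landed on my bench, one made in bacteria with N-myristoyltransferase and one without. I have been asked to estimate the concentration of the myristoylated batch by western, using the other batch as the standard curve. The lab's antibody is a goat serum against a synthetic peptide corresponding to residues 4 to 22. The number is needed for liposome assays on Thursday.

A quick reading from that curve could put the concentration far too low, or even suggest that the tube contains no Arf1. The curve assumes equal recognition of both forms. Yet a serum against an unmodified N-terminal peptide may scarcely bind the myristoylated protein, despite SDS and despite an immunogen that skips Gly2. I might end up measuring only the unmodified remainder.

Since these proteins are pure, I will take the concentration from a Coomassie-stained gel, against the unmodified batch. I will also request intact masses, looking for the extra 210 Da and for any unmodified material left in the modified batch.

Then I will test the serum, because evidence from a single antiserum cannot tell me how ours behaves. I will blot dilutions of both batches, stay in the linear range, and divide each antibody signal by its total-protein stain. If fully modified Arf1 gives about the same ratio as unmodified Arf1, the western is usable. If its ratio is close to zero, I will label the serum as detecting unmyristoylated Arf1 only.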